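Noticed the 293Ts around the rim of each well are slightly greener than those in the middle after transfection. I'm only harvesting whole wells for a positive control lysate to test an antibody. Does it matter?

No, it doesn't matter for a positive control lysate. Harvesting the whole well averages out the difference, and you only need enough of the protein to give a clear band. A slightly brighter rim is common, usually because cells or transfection complexes settle unevenly, or because of the optics near the wall.

As long as a good share of the cells are green, harvest at 24 to 48 hours. Rinse gently with cold PBS, since 293Ts lift easily, and add about 150 to 200 µL of RIPA with protease inhibitors per well of a six-well plate. Scrape right to the edge, leave on ice for 15 to 30 minutes, and spin at full speed for 10 minutes at 4°C.

Make an untransfected or empty vector lysate alongside it, so you can tell which band comes from your construct. For a western, try both 2 and 10 µg of protein, because 293T overexpression can be strong enough to saturate the signal. Freeze the rest in small aliquots and it will cover many blots.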